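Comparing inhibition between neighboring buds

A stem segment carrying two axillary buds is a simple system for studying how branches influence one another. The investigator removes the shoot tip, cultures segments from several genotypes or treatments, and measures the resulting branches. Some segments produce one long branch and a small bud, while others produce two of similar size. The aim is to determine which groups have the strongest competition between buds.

The customary summary is the relative growth index, RGI = longer bud length / combined length, which ranges from 0.5 for equality to 1 for complete dominance. Equality, however, has two possible histories. The buds may have elongated together, or one may have dominated, ceased growing, and been matched later by the other. The second history can erase most of the index's range, and in some genotypes it is frequent enough to depress the mean. Two substantial branches indicate weak competition only when their growth was simultaneous.

Begin by measuring each bud daily. Arabidopsis generally requires 10–12 days, and slow lines about 19. Prolonging culture does not ensure equivalent stages, since activation time and growth duration can change separately.

Classify a bud as active when it exceeds about 2.5 mm/day, after confirming that this value divides slow from rapid growth in the material. Restrict RGI to explants with an active bud and state their percentage.

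The decisive step is to plot top against bottom length for each explant, linking successive days. Simultaneous growth follows the diagonal, and dominance follows an axis. Sequential growth follows an axis before veering toward the diagonal, which is consistent with strong inhibition and subsequent release. Compare the proportions of these patterns among groups, and consult length-versus-time curves to establish whether the second bud waited until the first slowed.

Where no handover appears, endpoint RGI is informative. Elsewhere, plot RGI against time, where catch-up appears as a peak and decline. Comparison before the leader's arrest is reasonable additional evidence, but has not been validated as a correction. Report the longest bud's lag to activation and maximum rate as distinct traits, and culture one-node explants to test whether delay or arrest requires a competitor.

Sequential growth occurs in both fast and slow Arabidopsis lines combining constitutive strigolactone signaling with other genetic changes. Its wider prevalence and the cause of arrest remain unknown.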